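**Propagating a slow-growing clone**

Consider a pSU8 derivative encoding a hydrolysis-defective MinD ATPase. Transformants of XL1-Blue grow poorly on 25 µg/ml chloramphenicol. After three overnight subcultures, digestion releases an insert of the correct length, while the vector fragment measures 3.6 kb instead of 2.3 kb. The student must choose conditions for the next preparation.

Restart from an unaffected clone, selecting at about 10 µg/ml from transformation onwards, provided this suppresses untransformed cells. With a burdensome insert, even routine doses can favour plasmids carrying host IS10 just upstream of cat, probably because it increases resistance. The backbone gains 1.3 kb while the insert remains intact, so stronger selection is likely to make matters worse. Confirm the insertion by PCR and sequencing across the cat promoter. The lower dose has limited evidence behind it and only reduces the risk, so keep passages few and size each new backbone.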